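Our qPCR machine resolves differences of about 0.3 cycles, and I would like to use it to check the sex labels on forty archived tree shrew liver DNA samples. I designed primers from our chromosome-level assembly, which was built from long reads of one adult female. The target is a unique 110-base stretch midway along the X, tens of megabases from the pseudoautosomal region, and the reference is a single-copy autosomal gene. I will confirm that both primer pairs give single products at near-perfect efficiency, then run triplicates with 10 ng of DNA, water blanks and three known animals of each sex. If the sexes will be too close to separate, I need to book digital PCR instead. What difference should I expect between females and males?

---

Tree shrews have XX females and XY males, so a target outside the pseudoautosomal region has two copies per female cell and one per male cell, while the autosomal reference has two in both. With the product doubling each cycle, half as much template takes one extra cycle to reach threshold.

An assembly from a female contains no Y, so I have to consider whether the primers could also amplify an unseen Y copy and erase that gap. Tens of megabases from the pseudoautosomal region, however, the X and Y have long since stopped recombining, and most X sequence has either no Y counterpart or a heavily diverged one. A match at both primer sites is unlikely, and the three known males would expose it. X inactivation is irrelevant, because the silenced chromosome is still present as template.

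Sampling noise seems just as harmless. At about three picograms per haploid genome, 10 ng supplies roughly 3,300 reference copies and 1,650 X copies in a male. Random variation in those counts is around two to three percent, or a few hundredths of a cycle. Even if I treat the machine's 0.3 cycles as the standard deviation of a single well, subtracting two triplicate means gives an error near 0.25 cycles. The sexes would still sit about four such errors apart on that pessimistic reading.

Archived liver DNA may be fragmented or inaccurately quantified. A 110-base target tolerates considerable fragmentation, though, and loading differences shift target and reference together, so they cancel on subtraction. Any fixed offset between the two primer pairs is absorbed by comparison with the known animals.

I expect, with high confidence, a difference of about one cycle, with the X-minus-reference value higher in males than in females. That is more than three times your machine's stated resolution, so proceed with the qPCR as designed. There is no need to book digital PCR.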